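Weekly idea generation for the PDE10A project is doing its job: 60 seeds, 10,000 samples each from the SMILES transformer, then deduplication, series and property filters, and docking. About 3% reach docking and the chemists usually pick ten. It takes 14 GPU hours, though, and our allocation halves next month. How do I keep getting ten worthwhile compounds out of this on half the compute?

I'd cut to about 4,000 samples per seed and keep all 60 seeds. Repeated sampling increasingly returns molecules you've already seen, so you should lose far fewer good ideas than the cut suggests. If generation dominates the cost, that takes you to roughly six GPU hours.

You can check this without new sampling. Take the first 4,000 raw outputs per seed from a few recent runs and count how many docking candidates and chemists' picks remain. If you keep eight or so of the ten, the next compounds down the ranking will probably fill the gap. Count by seed too, then move samples from unproductive seeds to those still yielding. Unchanged seeds can run on alternate weeks.

Time each stage before committing. If GPU docking takes a large share, cache results by standardised structure so nothing is docked twice across weeks, and use a fast first pass with full docking for the best 10 to 20%. If sampling dominates, try larger batches and half precision, checking that validity holds.

Should you still fall short, see where the 97% goes. Heavy losses at the series filter favour protecting the core. If your transformer was trained on randomised, aligned SMILES pairs, write each seed core first and force that prefix if possible, since such models seem to keep early atoms and edit later ones. Check on a few seeds that more unique compounds pass your filters. Otherwise, use a generator with a fixed core, or R-group enumeration on CPUs. Mostly duplicates would favour trying beam search. Meanwhile, use this month's spare hours to bank candidates for thin weeks.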